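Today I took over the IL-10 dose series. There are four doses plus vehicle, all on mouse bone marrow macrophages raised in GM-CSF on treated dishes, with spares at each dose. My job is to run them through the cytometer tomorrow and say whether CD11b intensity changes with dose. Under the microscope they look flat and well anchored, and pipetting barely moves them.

I'll be tempted to warm the Accutase, but that can dim CD11b, perhaps unevenly across doses, and distort my curve. So I'll allow ten minutes at room temperature, collect what loosens into cold serum-containing medium, and gently scrape the holdouts into the same sample. Stubborn cells get no extra time.

That timing isn't backed by much data, and my antibody may behave differently. The spares can have 15 minutes of EDTA on ice before scraping. If matched live cells are dimmer after Accutase, beyond replicate noise, I'll cut the exposure or use EDTA.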